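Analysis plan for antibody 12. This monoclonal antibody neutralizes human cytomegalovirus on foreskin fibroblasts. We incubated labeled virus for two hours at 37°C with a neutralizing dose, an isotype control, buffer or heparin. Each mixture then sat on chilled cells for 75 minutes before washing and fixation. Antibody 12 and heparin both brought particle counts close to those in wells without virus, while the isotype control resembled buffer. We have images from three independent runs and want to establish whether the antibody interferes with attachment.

We will analyze the existing images as a standard cold binding assay.

Such assays can mislead when an inhibitor leaves the count unchanged. Binding on ice may mostly reflect tethering to heparan sulfate, so a loss of firmer receptor binding can go unseen. Calling that inhibitor post-attachment would require particle counts at 37°C, with penetration scored separately. Antibody 12, however, nearly eliminates binding in the cold. Its effect is already visible, and our question needs no warm arm.

1. Count particles per cell with one detection threshold, keeping the analyst blind to treatment.
2. Subtract the background from wells without virus.
3. Divide the antibody mean by the isotype mean within each run.
4. Report the three ratios and their mean with a confidence interval, treating runs as the replicates.
5. Show the heparin ratio alongside them as evidence that the assay detects lost tethering.

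We will conclude that antibody 12 impairs initial attachment to fibroblasts. That statement leaves open whether it can also act on later steps.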